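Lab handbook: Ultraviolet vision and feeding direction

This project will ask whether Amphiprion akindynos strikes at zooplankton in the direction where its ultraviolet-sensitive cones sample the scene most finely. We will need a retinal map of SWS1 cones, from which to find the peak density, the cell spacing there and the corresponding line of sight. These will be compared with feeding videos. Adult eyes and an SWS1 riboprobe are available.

Build the map from single cones counted in fixed retinas that have never been hybridized.

1. Set aside retinas from several fish for counting before any probe work. Wholemount in situ hybridization generally underestimates cone density in this species and gives maps that differ more between individuals, though the gap has not been quantified.
2. Use the riboprobe on separate retinas to confirm identity. SWS1 labels every single cone, so a single cone map is also an SWS1 map.
3. Flatten the reserved retinas with their orientation marked, count single cones on a grid, and divide by frame area. This avoids poorly labelled patches, which could displace the apparent peak and hence the inferred line of sight.
4. Where the mosaic is square, calculate spacing as 1/√D, which is in millimetres when D is in cells per square millimetre. An undercount would inflate the spacing and make ultraviolet sampling seem too coarse.
5. Check that the peak recurs across fish, since one map may be atypical. Use that shared peak for the comparison with strike directions.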